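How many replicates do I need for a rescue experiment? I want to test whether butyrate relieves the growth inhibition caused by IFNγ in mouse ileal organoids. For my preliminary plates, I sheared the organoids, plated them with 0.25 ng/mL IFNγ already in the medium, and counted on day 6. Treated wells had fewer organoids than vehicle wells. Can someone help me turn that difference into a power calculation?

**Best answer:** Remeasure the effect first, because there may be no growth inhibition to rescue. Freshly sheared fragments establish poorly in that dose, whereas fragments rested for 90 minutes tolerate it. Your vehicle wells cannot control for this interaction with injury.

Give every well the same cytokine-free recovery, at least 90 minutes and conveniently 24 hours. Take a baseline count, treat for four days with one refresh, then withdraw IFNγ, since five days can deplete stem cells. Measure number and area on day 6, and base your power calculation on whatever difference remains.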